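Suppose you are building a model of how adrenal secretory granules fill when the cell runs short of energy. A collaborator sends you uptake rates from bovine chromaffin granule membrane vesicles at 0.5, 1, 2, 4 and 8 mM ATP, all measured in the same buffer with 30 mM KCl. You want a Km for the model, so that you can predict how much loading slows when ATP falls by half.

Your instinct is to fit a hyperbola, since only ATP was varied. But chloride stimulates this transport at low concentrations and inhibits it at high ones, and the turning point rises roughly linearly with ATP. It lies near 5 mM chloride at 1 mM ATP, and perhaps at 10 to 20 mM when ATP is 4 to 8 mM. Your low ATP samples therefore sit much farther past their optimum. The fitted Km blends substrate dependence with chloride inhibition, and it applies only at 30 mM chloride.

Here is what to request instead. First, maintain each ATP concentration with creatine phosphate and creatine kinase. Pyruvate kinase is unsuitable because about 20 µM phosphoenolpyruvate cuts uptake in half.

Second, account for all the anions. Sulfate or phosphate at around 3 mM also costs you half, so supply magnesium as acetate and balance salts with gluconate.

Third, at every ATP level, measure uptake at 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride, subtracting matched bafilomycin blanks.

Fourth, find the peaks and fit optimal chloride = a + b × [ATP], staying inside the measured range. Scaled to their maxima, the curves should move rightward as ATP increases.

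Fifth, follow the potential with oxonol V. Expect roughly two thirds of the signal to survive at 100 mM chloride, where transport has essentially stopped. Ammonium and nigericin will not rescue uptake, so do not model that collapse as lost voltage.

Sixth, run a chloride-free sample with potassium acetate and nigericin. Substantial uptake should remain, so your equation must allow transport without chloride.

Now make your prediction from the rates at the chloride concentration your model assumes. Keep the relationship empirical, because its cause is unknown. ATP might interfere with chloride binding, but free magnesium could also contribute, and you would need to vary it separately to find out.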